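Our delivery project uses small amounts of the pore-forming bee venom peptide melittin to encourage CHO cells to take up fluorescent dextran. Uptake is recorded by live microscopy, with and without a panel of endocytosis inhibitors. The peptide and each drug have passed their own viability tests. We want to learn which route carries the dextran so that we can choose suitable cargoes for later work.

1. Before dismissing an ineffective inhibitor, measure the propidium iodide-positive fraction during uptake with vehicle, drug, melittin and the mixture. Individually tolerated agents can damage membranes together, and dextran leaking in could hide a real block.
2. Repeat at several lower melittin doses. The interaction is only a possibility in this system, so your own cells must settle it.
3. Read inhibition where melittin still stimulates uptake, fewer than about 5% of cells stain, and the drug adds no injury. This keeps damage from masquerading as pathway independence.
4. Replace the inhibitor if no dose qualifies, because its failure remains uninterpretable.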